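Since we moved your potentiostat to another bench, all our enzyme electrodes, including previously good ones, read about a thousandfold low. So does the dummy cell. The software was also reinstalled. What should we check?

My best bet is a units or scaling setting that changed with the reinstall. The dummy cell clears your electrodes and solutions, and a factor of a thousand suggests mA being read as µA, or µA as nA. Compare a new raw file with an old one, checking column units, electrode area normalization and any spreadsheet or import script. If the export changed from mA to A, for example, the measurements themselves are fine.

Next, check that the software has the correct instrument model, gain, current ranges and calibration file, and that no absent low-current amplifier or booster is selected. Restore the old configuration if you have it. Less likely is a loose or swapped lead from the move, which usually gives noise, overloads or a flat line. Reseat the cell cable, including any separate sense lead, and check that the external cell is selected and switched on.

To tell these apart, connect working and sense to one end of a 100 kΩ resistor, and reference and counter to the other. Apply 0.5 V, which should give 5 µA, and measure across the resistor with a battery-powered multimeter. If you find 0.5 V, the right current is flowing and the fault is in its measurement or reporting. If the voltage is wrong, check the leads for continuity and the potential units, since entering 0.5 in a field expecting mV would also give a thousandfold drop here.

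Repeat at 0.25 V and on two suitable fixed current ranges. The same error factor throughout points to software scaling, while an error on only one range suggests its calibration or hardware. If it persists, try the old computer or software version, then send the resistor results and serial number to support.

Once the resistor reads correctly, run one previously good electrode and save the configuration. Keep the affected raw files, because you can rescale them if this proves to be purely a scaling error.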